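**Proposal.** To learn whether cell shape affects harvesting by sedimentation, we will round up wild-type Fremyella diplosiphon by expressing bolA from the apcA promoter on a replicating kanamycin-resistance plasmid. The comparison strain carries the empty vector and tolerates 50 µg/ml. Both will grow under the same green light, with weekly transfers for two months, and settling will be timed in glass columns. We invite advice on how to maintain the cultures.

**Review.** Most readers will ask about light color, which itself changes cell shape in this species, but the shared illumination takes care of that.

My concern is that a protein whose amount matters is being made from DNA whose amount can vary. In such a strain, an antibiotic may do more than remove cells that lack the plasmid. Stronger selection probably favors those with more copies, and therefore more product, until the cells best able to resist the drug are killed by their own protein.

Here the product is BolA, a shape regulator, and the empty vector says little about the dose its carrier can bear. Borrowing 50 µg/ml would cost you the round strain, as would a seemingly cautious 10. A partly lysed culture could also give settling times that you would wrongly credit to shape.

Plan on roughly a tenth of the control's dose, or slightly less. Use 3.5 µg/ml as the probable ceiling, with a backup near 2. Accept a dose only after several subcultures, since first growth can overstate the sustainable level about fourfold, as it does in a host with little BolA of its own. At every transfer, pellet a sample and look for blue or pink supernatant, which signals lysis. Test plasmid-free cells alongside, and if they survive, use early passages and verify the plasmid often instead of adding kanamycin. Before timing any settling, grow both strains at the same low dose and confirm elevated BolA by immunoblot.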